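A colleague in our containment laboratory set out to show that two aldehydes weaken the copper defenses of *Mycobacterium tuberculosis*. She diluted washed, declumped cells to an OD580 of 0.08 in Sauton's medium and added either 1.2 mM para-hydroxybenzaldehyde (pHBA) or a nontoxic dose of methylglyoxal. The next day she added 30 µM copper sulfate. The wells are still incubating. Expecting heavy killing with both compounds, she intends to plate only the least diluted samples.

The design suits pHBA, but her methylglyoxal prediction is probably backward. Methylglyoxal sensitizes when it accompanies copper. Given in advance, it should leave more survivors than copper alone. Moving everything to the same day would only shift the problem, because simultaneous pHBA appears to protect.

She should plate the present wells after 10 days at 37°C, from undiluted through about 10⁻⁶, or protected samples may yield only lawns. There are no firm numbers for the protection, and the idea that pretreatment induces defenses is unproven.

In the next run, she should keep pHBA on day −1 and add freshly diluted methylglyoxal with copper on day 0. Retaining a methylglyoxal pretreatment arm would let her check the reversal herself. She also needs a copper series around 30 µM, because partial killing varies between experiments, and time-matched untreated and single-agent controls for each schedule.

Her readout should be I = log10(combination / aldehyde only) − log10(copper only / untreated). A repeatable negative value supports sensitization, while a positive value indicates protection under that schedule only.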